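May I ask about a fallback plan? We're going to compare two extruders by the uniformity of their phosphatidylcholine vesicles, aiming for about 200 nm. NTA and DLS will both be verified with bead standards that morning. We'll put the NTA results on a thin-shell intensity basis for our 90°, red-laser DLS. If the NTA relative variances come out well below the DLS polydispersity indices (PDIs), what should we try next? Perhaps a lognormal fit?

Calibration is what people normally question first, but your bead checks will have covered it.

I would concentrate on the step intended to make the measurements comparable. An adjustment that varies with the very quantity being measured reshapes the distribution, and if it penalises both low and high values, it erases evidence of variety. It also has nothing to work on where the instrument missed particles.

Your adjustment favours vesicles around 225 nm, gives small ones little credit, and all but ignores those around 350 nm. That is probably why converted relative variances come out roughly 10–60% lower than PDI, with 40% being typical. An extruder that lets through a shoulder of oversized vesicles could look as good as one that doesn't. A forced lognormal is unlikely to rescue the comparison, since it usually gives a relative variance 20–35% below that of an iterative fit.

Go back to the same tracks and leave out the intensity conversion, which tends to flatter uniformity and does little to bring the means together. Obtain the number-weighted distribution by iterative maximum likelihood, with no assumed shape. From the fraction pᵢ in each diameter bin dᵢ, work out m = Σpᵢdᵢ and RV = Σpᵢ(dᵢ − m)²/m². RV should usually be within 0.05 of PDI, above or below. Expect m to be as much as 20% under the cumulant diameter, or possibly 25–40% under if PDI nears 0.3. Then compare the extruders on native RV and PDI together, using replicate preparations from each.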